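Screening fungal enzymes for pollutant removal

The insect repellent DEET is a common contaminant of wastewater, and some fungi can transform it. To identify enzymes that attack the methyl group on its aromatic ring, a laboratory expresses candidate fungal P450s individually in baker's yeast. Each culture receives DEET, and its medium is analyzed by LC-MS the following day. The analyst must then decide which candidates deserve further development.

Search for the carboxylic acid as well as the alcohol whenever live yeast has had many hours to oxidize an aryl methyl group. Add 15.995 Da to the parent for the alcohol, 13.979 for the aldehyde and 29.974 for the acid. For protonated DEET at m/z 192.138, this gives 208.133, 206.117 and 222.112.

A search confined to the alcohol assumes that the first product survives until harvest. Although yeast reduces aldehydes readily, oxidation to the acid is effectively one-way and can empty both earlier pools. How far this proceeds depends on the substrate and should not be assumed for DEET. Samples taken at 1, 3 and 6 hours help reveal an alcohol that later disappears.

Count a product only when it exceeds the level in empty-vector cultures and its identity is supported by fragments or a standard. Acid that depends on the P450 supports the first hydroxylation, although host enzymes may perform the later steps.

Before rejecting a candidate, test it in both intact cells and microsomes. Either preparation can miss real activity, and a culture that oxidizes an easier compound may still give a false negative for the target.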